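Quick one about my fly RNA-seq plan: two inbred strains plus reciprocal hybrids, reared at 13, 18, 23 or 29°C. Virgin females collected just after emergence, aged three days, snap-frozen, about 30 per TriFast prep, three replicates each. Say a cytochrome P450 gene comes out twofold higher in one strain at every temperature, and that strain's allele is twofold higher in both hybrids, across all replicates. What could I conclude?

You could conclude that the strain difference in this gene's expression is essentially due to cis-acting variation, and that it is stable from 13 to 29°C in three-day-old virgin females.

In a hybrid, both alleles sit in the same nuclei and meet the same transcription factors. If the parental difference came from something diffusible, the two alleles would be expressed about equally there. Instead, the whole twofold difference persists, so it travels with the allele and leaves little for trans effects to explain. The hybrid comparison is also made within each RNA prep, so differences in extraction, food or physiological age between vials affect both alleles together.

Getting the same answer in both reciprocal crosses argues against a parent-of-origin or maternal effect, because the same allele is higher whichever parent supplied it. Using females means this reasoning holds even if the gene is X-linked. The constant ratio across temperatures means you see no sign of the cis effect depending on temperature, although total expression could still rise or fall with both alleles moving together. Three replicate pools agreeing at all four temperatures is good support for a twofold effect, assuming decent coverage and the usual mapping to both parental sequences.

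Cis here means linked to the locus, and it doesn't identify the mechanism. A promoter or enhancer variant, a transposon insertion, altered mRNA stability or a tandem duplication could each give this pattern. Duplications are fairly common among fly P450s, and an extra copy would still count as a cis effect. I'd report it as a cis-acting, roughly twofold expression difference that is consistent across the rearing temperatures tested.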